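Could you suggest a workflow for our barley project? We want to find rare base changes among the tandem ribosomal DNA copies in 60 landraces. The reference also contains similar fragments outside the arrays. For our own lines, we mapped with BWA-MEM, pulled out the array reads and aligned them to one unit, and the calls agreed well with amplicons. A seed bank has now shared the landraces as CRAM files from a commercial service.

Rebuild the landrace alignments first. Decode each complete CRAM, group reads by name, export paired FASTQ, and map genome-wide with exactly the BWA version, settings and reference you validated. Only then pull out array reads.

The service's mapping has already divided reads between arrays and lookalike fragments. Aligning its selection to one unit preserves that division, including omissions and false variants, so your amplicon agreement may not carry over.

Evidence for this effect is limited and comes from human LPA. Process several landraces both ways, and use the supplied alignments only if calls match.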